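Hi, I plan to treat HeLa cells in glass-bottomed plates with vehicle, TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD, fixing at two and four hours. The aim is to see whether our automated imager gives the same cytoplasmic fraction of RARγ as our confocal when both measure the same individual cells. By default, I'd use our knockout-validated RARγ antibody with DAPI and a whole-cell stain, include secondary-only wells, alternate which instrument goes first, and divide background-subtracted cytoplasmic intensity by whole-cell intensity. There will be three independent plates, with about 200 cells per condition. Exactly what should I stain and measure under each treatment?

The quantity being compared is the share of a cell's antibody fluorescence that falls outside its DAPI-defined nucleus. Because both instruments measure the same fixed cells, anything that changes the actual distribution of RARγ changes it for both.

HeLa cells generally lack RIPK3, so TNF with cycloheximide and z-VAD is unlikely to cause necroptosis, whereas TNF with Smac mimetic may cause apoptosis. That would matter for a claim about death pathways, but cleaved caspase-3 or phospho-MLKL staining would not help establish whether two instruments agree. Likewise, dying cells that detach before fixation are missing from both datasets, which narrows the population tested without biasing the pairing.

Fluorescence unrelated to RARγ could produce misleading agreement. However, knockout validation addresses antibody specificity, and secondary-only wells carrying the same counterstains reveal autofluorescence, nonspecific secondary binding and bleed-through. Bleaching could affect the second reading, but uniform fading largely cancels in a ratio, and alternating the order balances the remainder.

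Out-of-focus nuclear light can also register as cytoplasmic signal, particularly in rounded cells, and fragmented nuclei can upset segmentation. If these affect the automated imager more than the confocal, that is exactly the disagreement the experiment is meant to detect. Three treatments and two times give it a reasonable chance to appear, and 200 cells per condition on three plates are adequate to describe it.

None of these risks calls for additional stains, so the plan can proceed as written. Under every treatment and at both times, stain for RARγ, DNA and the whole cell. On each instrument, measure background-subtracted integrated RARγ intensity in the whole-cell mask and in that mask minus the nucleus, then divide cytoplasmic by whole-cell intensity. Report the paired differences as bias and limits of agreement, by condition and plate.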